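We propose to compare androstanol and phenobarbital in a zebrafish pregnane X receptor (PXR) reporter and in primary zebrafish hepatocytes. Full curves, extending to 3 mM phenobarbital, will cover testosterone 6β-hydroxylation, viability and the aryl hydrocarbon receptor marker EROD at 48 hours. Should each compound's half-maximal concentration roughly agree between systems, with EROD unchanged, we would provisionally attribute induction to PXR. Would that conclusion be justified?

This argument links an engineered line to primary tissue, which invites caution because different cells can give very different amounts of response to one compound. That becomes an error when response heights are carried across. For this pair, the reporter favours androstanol, whereas hepatocytes give about twice the activity with phenobarbital, possibly owing to steroid metabolism.

The authors, however, rely only on half-maximal concentrations, and those do carry over approximately for these compounds in this species. Hepatocyte values should lie near 20 μM for androstanol and 0.9 mM for phenobarbital. Matching potencies with no EROD response would support PXR whichever curve was taller. The provisional conclusion would be justified, and I recommend proceeding unchanged.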